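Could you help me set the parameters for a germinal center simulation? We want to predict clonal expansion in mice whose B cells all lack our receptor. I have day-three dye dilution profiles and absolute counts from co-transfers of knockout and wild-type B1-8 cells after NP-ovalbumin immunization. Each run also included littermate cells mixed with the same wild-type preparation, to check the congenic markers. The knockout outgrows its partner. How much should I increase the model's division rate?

Most people would take the knockout's lead over its partner, correct it with the littermate mix, and raise the rate accordingly. That assigns any wild-type slowdown to the knockout, although your simulated mice have no wild-type B cells to outcompete. I suggest this plan.

1. Confirm that both mixes had matching allotypes, ratios, doses and immunization, and that the two control populations divided similarly.

2. Plot division and absolute counts for each of the four populations.

3. Estimate knockout minus littermate, then the knockout's partner minus the littermate's partner. Calculate intervals across mice, with run as a block. The corrected lead equals the first difference minus the second.

4. Base any provisional rate increase on the first difference. If the second dominates, model stronger competition for help as a working hypothesis. Partner shifts have limited supporting evidence, so check that yours recurs between runs.

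5. Transfer each genotype unmixed before trusting the prediction. Even the first difference was measured under competition, and it may vanish when every cell competes equally well.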